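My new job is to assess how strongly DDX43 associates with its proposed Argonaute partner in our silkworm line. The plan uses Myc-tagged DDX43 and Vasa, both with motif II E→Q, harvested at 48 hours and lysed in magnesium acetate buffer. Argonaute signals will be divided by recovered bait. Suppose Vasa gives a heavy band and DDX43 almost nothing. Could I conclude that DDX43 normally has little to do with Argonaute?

Unequal bait recovery is what anyone would query first, but the normalisation covers that. What bothers me is that the comparison looks fair because two proteins receive the same alteration. It is fair only if they respond alike. An active-site change can lock one enzyme onto its partners and leave another in a shape that binds them badly, so the alteration can create the contrast.

These two do respond differently. E→Q traps Vasa complexes, whereas DDX43 E→Q brings down less Argonaute than its wild type. I'd be inflating one signal and depressing the other, then writing off a real partner. Showing that my mutant has lost ATPase activity or clamps RNA wouldn't help, since both are true of it despite the poor recovery. Altered conformation is a possible explanation, and whether added ATP would rescue binding is unknown.

So that outcome would tell me only about the mutants. I need full-length wild-type baits, allowed to find their partners in the cells. I'll try stalling them at lysis with 1 mM EDTA in place of magnesium and no ATP, bind for an hour at 4°C, and keep EDTA in all three washes. I'll also run 5 mM magnesium acetate, and magnesium plus ATP or AMP-PNP, because a single nucleotide state can favour one partner and exclude another. I'll judge each bait's Argonaute recovery against the negative control, and use a mutant only where it outperforms its own wild type.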